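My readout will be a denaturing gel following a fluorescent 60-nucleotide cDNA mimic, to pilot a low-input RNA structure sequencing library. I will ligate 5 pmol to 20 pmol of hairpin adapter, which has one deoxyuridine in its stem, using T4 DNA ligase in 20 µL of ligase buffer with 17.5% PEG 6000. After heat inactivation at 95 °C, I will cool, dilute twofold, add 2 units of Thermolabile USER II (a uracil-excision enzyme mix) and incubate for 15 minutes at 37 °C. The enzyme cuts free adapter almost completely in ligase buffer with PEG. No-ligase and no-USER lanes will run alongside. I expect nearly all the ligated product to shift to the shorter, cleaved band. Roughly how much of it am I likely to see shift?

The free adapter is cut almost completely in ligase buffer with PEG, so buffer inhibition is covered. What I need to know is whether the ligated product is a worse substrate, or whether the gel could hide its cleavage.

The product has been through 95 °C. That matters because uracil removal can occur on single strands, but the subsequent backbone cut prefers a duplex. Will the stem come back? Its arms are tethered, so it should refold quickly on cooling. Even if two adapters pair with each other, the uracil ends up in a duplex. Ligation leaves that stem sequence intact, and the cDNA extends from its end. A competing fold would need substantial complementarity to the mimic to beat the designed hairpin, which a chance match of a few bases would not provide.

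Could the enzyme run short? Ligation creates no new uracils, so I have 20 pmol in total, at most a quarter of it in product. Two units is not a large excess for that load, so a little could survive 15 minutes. That sum assumes full activity, though, and I haven't asked whether the enzyme keeps it in a spent ligation. My evidence comes from adapter in clean buffer with PEG. The pilot tube will also hold denatured ligase and whatever else the reaction and heating leave behind. Killing the ligase doesn't take it out, so my control is a less faithful copy than I was treating it as.

I can't reason from there to a percentage, or even to certain inhibition. The answer comes from a small amount of experimental data: direct addition usually leaves roughly nine tenths of the ligated product intact, even when free adapter cuts well. A column cleanup reverses that picture for little loss of material. Which component is responsible hasn't been pinned down, so I wouldn't count on more enzyme or time as a cure.

With my current steps, then, I expect only a small minority to shift, perhaps 10%. I'll column-purify after heat inactivation and digest in fresh buffer, where most of it should be cut. Since the mimic is expendable, I'll split this first ligation and compare purified and unpurified halves, each with and without USER II, before committing any scarce cDNA.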